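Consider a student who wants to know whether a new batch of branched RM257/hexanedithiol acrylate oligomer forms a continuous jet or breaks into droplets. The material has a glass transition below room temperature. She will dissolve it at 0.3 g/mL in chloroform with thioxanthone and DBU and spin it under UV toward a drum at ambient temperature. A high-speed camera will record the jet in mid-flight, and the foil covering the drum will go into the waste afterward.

Whether a jet holds together is decided between the needle and the collector, and it depends strongly on the size, branching and concentration of the dissolved molecules. Short linear diacrylates of this family give droplets or beaded fibers at 0.3 g/mL, which is why they are branched with a tetrathiol before spinning.

The temperature of the drum matters when the deposited mat is the product. For these oligomers, infrared warming of the surface to about 50 °C yields better-defined fibers and better-aligned mesogens than ambient collection. The student, however, takes her reading before the material lands and discards the deposit. Her ambient drum is entirely suitable.

She should run at the ordinary settings, such as 20 kV and 1 mL/h through a 0.51 mm needle at 20 cm, and film the jet once the flow is steady. If it breaks up, she should raise the concentration or increase the branching, both of which shorter precursors need. If it remains an unbroken thread, she should record that the batch forms a continuous jet at this concentration.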